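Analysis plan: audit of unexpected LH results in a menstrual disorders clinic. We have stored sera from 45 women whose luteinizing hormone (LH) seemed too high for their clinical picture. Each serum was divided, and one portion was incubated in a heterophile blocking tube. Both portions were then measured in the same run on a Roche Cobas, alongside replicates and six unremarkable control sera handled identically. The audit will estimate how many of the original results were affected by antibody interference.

All measurements come from the Cobas, whose LH assay captures a biotinylated antibody on streptavidin particles. Blocking tubes can produce erratic false increases in LH on Beckman Access/DxI analyzers, probably because mouse antibodies in the blocker interact with goat anti-mouse complexes on the particles. The Roche assay lacks that component, so we will use the conventional before-and-after interpretation.

We will estimate the coefficient of variation (CV) from the replicates and confirm that the controls remain stable after treatment. For each patient, we will divide treated LH by untreated LH and flag ratios that differ from 1 by more than 2.8 × CV. A flagged fall will count as probable heterophile interference. Any flagged rise will be repeated and reviewed individually.

The primary outcome will be the proportion with probable interference, with an exact binomial 95% confidence interval. We will also give the median and range of the ratios. Because no blocker neutralizes every interfering antibody, unchanged results that still conflict with the clinical findings will be referred for further investigation.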